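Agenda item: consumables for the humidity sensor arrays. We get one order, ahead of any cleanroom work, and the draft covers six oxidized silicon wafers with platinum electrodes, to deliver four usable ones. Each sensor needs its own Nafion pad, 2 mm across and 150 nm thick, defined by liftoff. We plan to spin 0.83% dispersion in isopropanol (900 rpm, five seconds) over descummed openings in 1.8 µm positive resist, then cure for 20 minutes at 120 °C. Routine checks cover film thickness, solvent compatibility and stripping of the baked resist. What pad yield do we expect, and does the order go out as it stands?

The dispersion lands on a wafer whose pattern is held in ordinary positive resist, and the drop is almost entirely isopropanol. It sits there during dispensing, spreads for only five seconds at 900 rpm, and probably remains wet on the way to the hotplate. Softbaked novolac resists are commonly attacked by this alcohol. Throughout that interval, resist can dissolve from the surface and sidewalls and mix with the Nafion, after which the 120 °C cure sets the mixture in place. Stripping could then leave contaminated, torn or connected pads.

The compatibility check will show whether that happens, but would even an intact mask be tall enough? The dispersion is only about 0.3% Nafion by volume, so a 150 nm film represents some 50 µm of liquid. Walls of 1.8 µm may emerge only when the coating can barely flow, leaving the pads joined to a sheet that drags them off during stripping. Calculation cannot say whether that sheet would break cleanly, so no yield figure is defensible, and four usable wafers should not be assumed.

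The available guidance is empirical and rather sparse. Wells 15–20 µm deep in a resist such as AZ 4620 can isolate pads of this size as they dry, and such resist can tolerate this dispersion despite the alcohol. Thin resist is not proven to fail, but there will be no second order if it does.

The order should go out only after enough thick resist and matching developer for six wafers have been added. Start at 15–20 µm, and run the full coating, cure and strip on pieces of one spare, counting missing or bridged pads before committing the rest.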